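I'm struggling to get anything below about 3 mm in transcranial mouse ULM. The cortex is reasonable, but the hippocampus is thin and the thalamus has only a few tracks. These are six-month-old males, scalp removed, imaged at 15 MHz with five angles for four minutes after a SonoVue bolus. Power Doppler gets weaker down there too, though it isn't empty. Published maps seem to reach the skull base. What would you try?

My best bet is skull attenuation and aberration, compounded by a fading bolus. Six-month-old bone is a real obstacle at 15 MHz, and your Doppler weakens at the same depth. Many published maps use younger mice or a cranial window.

Check your existing data first by watching the filtered movie and plotting deep detections over time. Bubbles that are dim or smeared throughout implicate the skull. Good early counts that collapse implicate the bolus. Clear bubbles that go untracked implicate processing. If frames routinely reach a detection cap, even a generous one, bright cortical peaks may be crowding out deep bubbles. Rerun with only the cap removed and look for coherent deep vessels.

For the skull, use degassed gel, keep the bone wet and place the elevation focus at thalamic depth. Try nine angles if you can keep at least 500 compounded frames/s. Raise the voltage stepwise, backing off when cortical tracks shorten, which signals bubble destruction.

For supply, record for ten minutes with a mixed infusion or roughly 20 µL top-ups every two minutes, within your volume limit. A single bolus spends much of its time too crowded or too sparse.

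For processing, set detection thresholds against the noise at each depth and choose the SVD cutoff separately for the deep region. Removing a cap admits false detections, so suppress clutter and noise before localization. Run a bubble-free recording through the same settings to check for false tracks.

If depth is still poor, thin the skull in one animal and image before and after. A clear gain justifies thinning or a window, or six- to eight-week-old mice if age isn't essential.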